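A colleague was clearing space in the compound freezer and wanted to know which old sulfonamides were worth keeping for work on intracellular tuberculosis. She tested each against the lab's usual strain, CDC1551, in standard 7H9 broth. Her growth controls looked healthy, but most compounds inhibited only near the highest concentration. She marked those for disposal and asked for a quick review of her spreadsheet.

Keep the compounds until they have been retested. This broth omits vitamin B12, which host cells appear to provide. Because CDC1551 has defective MetH, B12 repression of its other methionine synthase, MetE, probably traps folate and makes sulfonamides much more potent. Measure MICs without B12, with 1 µM B12, and with B12 plus 1 mM methionine to check for simple starvation. Include a MetH-intact strain, and read only conditions whose drug-free controls grow. A large drop confined to CDC1551 justifies macrophage testing, but does not show activity against tuberculosis generally.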